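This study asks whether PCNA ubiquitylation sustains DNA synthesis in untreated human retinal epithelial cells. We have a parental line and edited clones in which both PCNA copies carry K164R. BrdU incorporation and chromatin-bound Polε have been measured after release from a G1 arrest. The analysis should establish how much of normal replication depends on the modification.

The natural first analysis compares K164R with parental cells, but that also counts any harm from the substitution. In fission yeast, K164R's slow replication and reduced bound Polε are not reproduced by deleting Rad18, the ubiquitin ligase. Findings vary between labs, so we will test this here by adding RAD18 knockouts in both backgrounds. We will credit ubiquitylation only with defects shared by the single mutants and no worse in the double. We will also examine knockouts for the subtler yeast defects: delayed late regions, less loaded PCNA and more single-stranded gaps.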